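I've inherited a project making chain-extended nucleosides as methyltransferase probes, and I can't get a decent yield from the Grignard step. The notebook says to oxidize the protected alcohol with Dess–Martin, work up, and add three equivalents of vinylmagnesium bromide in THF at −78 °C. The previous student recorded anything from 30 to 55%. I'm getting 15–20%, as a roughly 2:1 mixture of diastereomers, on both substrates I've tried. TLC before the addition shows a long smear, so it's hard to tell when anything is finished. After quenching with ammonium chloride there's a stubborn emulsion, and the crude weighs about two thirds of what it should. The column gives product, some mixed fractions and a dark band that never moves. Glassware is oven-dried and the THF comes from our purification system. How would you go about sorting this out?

I'd suspect the aldehyde first. Nucleoside 5′-aldehydes readily hydrate, which causes smearing and consumes Grignard, as does leftover acetic acid. Take a crude NMR in dry solvent and compare the aldehyde signal near 9.5–9.8 ppm with H1′. A weak signal with an intact sugar suggests hydrate, whereas new alkene peaks mean elimination.

Oxidize with 1.3–1.5 equivalents of Dess–Martin, stir with thiosulfate and bicarbonate until both layers clear, then extract and dry. Coevaporate three times with toluene below 35 °C and use it immediately, without chromatography.

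Next, titrate the Grignard against iodine, since old bottles weaken and deposit solid. Each acidic NH consumes an equivalent, so use four to five. Add at −78 °C, then warm toward −20 or 0 °C if it stalls, watching any acyl protecting groups. Follow quenched aliquots by LC-MS.

The emulsion is probably magnesium salts trapping some of your missing mass. Quench cold, add 10% citric acid until they dissolve, and extract three times with ethyl acetate. With acid-sensitive groups, filter through Celite and rinse thoroughly instead.

If good aldehyde and titrated reagent still give dark material, try anhydrous cerium chloride or lanthanum chloride with lithium chloride to suppress enolization. The 2:1 ratio is normal, so count the mixed fractions in your yield.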